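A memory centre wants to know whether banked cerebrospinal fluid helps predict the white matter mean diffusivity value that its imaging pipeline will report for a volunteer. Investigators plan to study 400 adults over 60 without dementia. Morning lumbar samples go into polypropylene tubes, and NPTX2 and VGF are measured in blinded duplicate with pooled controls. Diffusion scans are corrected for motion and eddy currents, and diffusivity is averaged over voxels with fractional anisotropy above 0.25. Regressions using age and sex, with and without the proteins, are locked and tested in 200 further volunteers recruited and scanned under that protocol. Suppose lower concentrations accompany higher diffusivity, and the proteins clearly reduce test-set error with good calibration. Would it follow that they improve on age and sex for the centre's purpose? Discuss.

The quantity being predicted is the number this pipeline reports, so each concern has to be judged by whether it would spoil that prediction for a new volunteer.

The anisotropy threshold is the most obvious candidate. As white matter deteriorates, water moves more freely across fibres, anisotropy falls, and the worst voxels drop out of the average. The reported diffusivity can therefore understate damage and describe somewhat different tissue in different people. Partial mixing with fluid near enlarged ventricles can shift it too. These effects would matter for a claim about white matter integrity, but here they are part of the target's definition, and the test volunteers were processed in the same way.

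The proteins have their own history before measurement. They are released by neurons, diluted along the route to the lumbar sac, and then exposed to tube walls, freezing and storage. Low concentrations might reflect fluid turnover or atrophy as much as synaptic loss. Yet a marker need not cause the outcome, or be specific to one mechanism, to predict it. Morning collection, polypropylene tubes and pooled controls limit handling variation, and any random losses that remain would tend to weaken prediction. A spurious gain would require storage or assay drift to track diffusivity in both groups, and nothing described suggests that.

Overfitting, or the proteins merely standing in for age, could also flatter the result. However, age is in both models, and both were locked before being tested in 200 further people. Clearly lower error with good calibration is the direct evidence needed. Performance might differ in dementia or on another scanner, but the centre is not asking about either.

Yes, I think it would follow, and I am quite confident of that. On the supposed results, NPTX2 and VGF improve on age and sex for predicting this pipeline's reported diffusivity in comparable volunteers under this protocol. I would go ahead as planned.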